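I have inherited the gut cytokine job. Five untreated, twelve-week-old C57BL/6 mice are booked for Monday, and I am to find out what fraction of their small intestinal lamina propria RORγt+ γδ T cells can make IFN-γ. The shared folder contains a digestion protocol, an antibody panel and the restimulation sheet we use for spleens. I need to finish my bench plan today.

The spleen sheet won't do, because these cells barely make IFN-γ with PMA/ionomycin alone. My reflex would be to add IL-12, but that would undercount them, chiefly by losing IL-17A/IFN-γ double producers. They probably keep their IL-23 receptor as they acquire Tbet, which would explain why IL-23 primes them better.

So I'll start with 40 ng/mL mouse IL-23 for 3 hours in complete medium at 37°C, leaving transport unblocked. Then I'll add 50 ng/mL PMA, 750 ng/mL ionomycin and 1 µL/mL GolgiStop (monensin) for 3.5 hours. After a cold PBS wash, I'll do viability and surface stains, then intracellular RORγt, IL-17A and IFN-γ.

Each mouse also needs a monensin-only well and an unprimed PMA/ionomycin/monensin well. My answer will be double producers plus IFN-γ single producers as a percentage of live RORγt+ γδ cells, minus the monensin-only value. I'll list both subsets and the stimulus.

The IL-12 comparison has little evidence behind it, so I'll run paired wells at 20 ng/mL. If everything is negative, I'll check the IL-23 stock and Tbet before believing it.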